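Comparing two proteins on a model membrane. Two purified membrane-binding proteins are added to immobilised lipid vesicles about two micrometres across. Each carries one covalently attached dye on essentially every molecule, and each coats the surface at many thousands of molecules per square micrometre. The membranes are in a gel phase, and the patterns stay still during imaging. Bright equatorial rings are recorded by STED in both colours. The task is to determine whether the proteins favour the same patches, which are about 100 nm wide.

The decisive detail is that both proteins are densely packed and almost completely labelled. Every resolved stretch of membrane contains many fluorophores, so differences in brightness report differences in local protein amount. Ordinary correlation of the two STED channels is suitable.

Trouble arises when one protein is scarce and only partly labelled. STED then reduces it to scattered dots whose profile mostly reflects chance. Observed r ≈ true r × √(q1 × q2), where each q is the fraction of a channel's variance that is real. In cells with such a partner, one gives Halo and STED to the membrane marker and records the partner as a confocal GFP fusion. These vesicles have no sparse channel to rescue, and confocal resolution of roughly 250 nm would blur the patches of interest.

The analysis proceeds as follows.

1. Check channel registration with multicolour beads, and check bleed-through with vesicles carrying only one protein.
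2. Record a repeat frame and confirm that each channel reproduces its own pattern. This tests photon noise. It would not reveal incomplete labelling, but the labelling here is already known.
3. Select vesicles of similar size, prepared and incubated in the same way.
4. Trace each ring and sample both background-corrected intensities at the same positions along it.
5. Calculate Pearson's r for each vesicle. Recalculate it after circularly shifting one profile by a range of distances larger than a patch, to see what chance alignment gives.
6. Examine places where vesicles touch separately, since two unresolved membranes brighten both channels together.
7. Report the distribution of coefficients with the intensities and shifted values.

Coefficients consistently above the shifted values indicate that the proteins favour the same patches at STED resolution. They do not by themselves demonstrate that one protein binds the other.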